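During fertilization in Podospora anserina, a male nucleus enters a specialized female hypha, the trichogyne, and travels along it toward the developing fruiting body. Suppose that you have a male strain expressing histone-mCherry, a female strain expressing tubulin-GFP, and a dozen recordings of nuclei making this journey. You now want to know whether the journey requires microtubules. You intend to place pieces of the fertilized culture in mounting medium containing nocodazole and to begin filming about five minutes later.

The choice of dose matters most. The familiar budding yeast dose, about 50 µM, can be severalfold too low here. Podospora bundles can survive even 175 µM, and immediate depolymerization takes about 350 µM. Surviving bundles could carry nuclei and make migration look independent of microtubules. The reason for this tolerance is unknown.

1. Dissolve nocodazole at 10 mg/mL (33 mM) in DMSO, warming gently if needed. The final DMSO percentage is 100 × final concentration ÷ stock concentration, so a 10 mM stock would bring in 3.5% at 350 µM.

2. For 350 µM, use 10.5 µL of stock per mL of final medium. Dilute just before use, check for crystals, and give controls the same 1.1% DMSO.

3. Before scoring movement, mount the tubulin-GFP strain at about 30, 45, 90, 175 and 350 µM. Choose the lowest dose that clears bundles within your five minutes. Examine trichogynes, since their bundles are thicker than those of vegetative hyphae.

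4. Mount crosses about four hours after adding spermatia, and film both colors in the same cell. Continued movement is inconclusive without a view of the microtubules.

5. Score the fraction of nuclei migrating, their leading-edge speed and their maximum length. Use whole recordings, because untreated nuclei also pause at septa.

6. Test for recovery after washout, since arrest at a high dose could reflect toxicity. Look for leading edges following bundles in untreated cells, and test actin separately with 25 µM latrunculin B.

The evidence for these doses is thin and other labs' results are mixed, so use step 3 to check them in your own hands. The minimum may lie between 175 and 350 µM, and tagging tubulin might alter sensitivity. Other species, longer incubations and growth assays may need far less drug and should be titrated separately.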